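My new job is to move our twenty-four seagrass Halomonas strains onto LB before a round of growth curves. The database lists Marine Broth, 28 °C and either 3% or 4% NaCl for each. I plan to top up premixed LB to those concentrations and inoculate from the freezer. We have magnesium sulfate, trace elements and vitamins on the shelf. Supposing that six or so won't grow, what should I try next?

Before choosing a bottle, I should ask what I would really have ruled out. I'd be treating one variable as settled because its value was unchanged, even though I had swapped everything else. But a requirement is measured under particular conditions, and it may not survive a change in them. The variable I had so carefully matched would be the last one I'd think to test.

For me, that variable is NaCl. Halomonas often needs more of it in LB than in Marine Broth. The other marine salts add to total salinity, which may be part of the explanation, but the mechanism isn't known. Going straight to supplements could leave me calling six strains fastidious when most would grow in plain, saltier LB.

So salt comes first, because failure at the database value doesn't demonstrate a deficiency. I'll try 8% NaCl with nothing else added, expecting it to recover about three quarters of the failures. If our premix supplies 10 g per litre, that means adding 70 g. In fact, I may as well start the whole set there, with 2% in parallel as the fallback. I'll include Marine Broth viability controls, wait 14 days before scoring a negative, and passage each rescue in the same medium. Magnesium might help too, but I'll save that test for strains that refuse 8%, 2% and their listed level, and keep those in Marine Broth meanwhile.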